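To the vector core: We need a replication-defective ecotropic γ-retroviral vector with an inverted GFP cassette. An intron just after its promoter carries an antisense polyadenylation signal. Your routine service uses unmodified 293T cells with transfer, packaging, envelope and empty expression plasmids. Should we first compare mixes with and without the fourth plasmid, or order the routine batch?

A standard recipe is meeting a design that already solves its own problem. That can matter when the recipe includes a second solution, which keeps its side effects while having nothing left to fix.

Your intron prevents double-stranded RNA by stopping the antisense transcript early. Some mixes for inverted cassettes supply Nodamura virus B2 to suppress the response to that RNA. With a vector like yours, B2 lowers titer, possibly by binding the genome and hindering packaging. But the protein has to be present to do so, and our fourth plasmid only makes up the DNA mass.

Order the routine batch. An intron-protected vector should be made without B2, and this mix already meets that condition, so the comparison is unnecessary. We will titer as usual, at under 20% positive cells.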